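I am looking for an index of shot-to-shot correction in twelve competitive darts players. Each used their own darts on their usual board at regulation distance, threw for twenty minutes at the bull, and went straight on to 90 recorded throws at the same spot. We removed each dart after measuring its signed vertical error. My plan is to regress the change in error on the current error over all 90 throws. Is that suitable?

Yes, use all 90. Early trials distort this regression when people are still learning an unfamiliar mapping, because their large, same-signed errors swamp ordinary corrections. Your players were using familiar equipment and had just spent twenty minutes on the identical task, so the record contains no such learning phase. Trimming it would only cost precision. For each player, robustly fit e[t+1] − e[t] = b0 + b1·e[t] to the vertical errors, and report −b1 with its confidence interval. Compare that index with shuffled throws, since independent scatter alone gives about one.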